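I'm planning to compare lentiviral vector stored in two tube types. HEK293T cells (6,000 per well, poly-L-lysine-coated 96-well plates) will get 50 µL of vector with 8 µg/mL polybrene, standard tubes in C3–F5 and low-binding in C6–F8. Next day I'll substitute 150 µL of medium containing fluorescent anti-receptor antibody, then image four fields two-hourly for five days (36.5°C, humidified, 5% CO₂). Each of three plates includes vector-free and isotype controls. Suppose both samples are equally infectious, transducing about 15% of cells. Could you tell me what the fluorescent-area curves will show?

Let's sketch the plate and ask what separates the groups besides the tubes. Standard samples occupy columns 3–5 and low-binding samples columns 6–8, so tube type is tied to position, and repeating the layout on three plates won't cancel that. Could evaporation over five days separate the curves? It mainly affects the outer ring, and every sample well here has at least two wells between it and the edge. Both blocks share rows C–F and hold 150 µL in a humidified incubator. We might expect a volume difference of roughly a few percent at most, too little to change growth or staining appreciably.

Next we ask whether area represents transduction equally in both groups. It also depends on growth, spreading and antibody availability, but both blocks get the same cells, polybrene and antibody, and have the same receptor load. Those effects can change the shape of the curves, but should change both alike.

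So we should see two essentially overlapping curves. They will start near background and rise over roughly the first one to two days of imaging as receptor appears and binds antibody. Absolute fluorescent area will keep growing as transduced cells divide, then flatten or sag as the wells become crowded. Expressed as a fraction of total cell area, both should level off near 15%, with vector-free and isotype controls staying near baseline. We would compare them at the start of that plateau and expect no consistent difference between tubes.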